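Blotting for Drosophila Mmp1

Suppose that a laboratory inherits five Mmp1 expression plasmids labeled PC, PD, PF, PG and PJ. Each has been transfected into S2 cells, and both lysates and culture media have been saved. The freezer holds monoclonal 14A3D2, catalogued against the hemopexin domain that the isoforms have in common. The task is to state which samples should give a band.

Compare the translation of each plasmid with the full sequence used for immunization before predicting any lane. PD, PF and PG are one protein under three names, so they receive one prediction. Going by the listed isoform alone would predict too few bands. Going by the domain would predict too many, since the immunogen continues into the alternatively spliced tail.

Divide the immunogen into blocks according to which proteins share them. Score a protein with every block as an expected positive, and one with only some as needing a test. For that test, express tagged isoforms separately beside an empty vector, and probe one membrane with 14A3D2 and a rabbit anti-tag antibody in different fluorescence channels. A band carrying only tag signal marks an isoform that was made but missed.

The antibody detects PF and PC but not PJ. PF and PC share about 30 residues just past the hemopexin domain that PJ lacks, so the epitope probably lies there. Confirmation requires deletion or peptide competition. Examine both fractions, because GPI-anchored PC remains mostly in lysate, while secreted PF runs about 9 kDa smaller in medium.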